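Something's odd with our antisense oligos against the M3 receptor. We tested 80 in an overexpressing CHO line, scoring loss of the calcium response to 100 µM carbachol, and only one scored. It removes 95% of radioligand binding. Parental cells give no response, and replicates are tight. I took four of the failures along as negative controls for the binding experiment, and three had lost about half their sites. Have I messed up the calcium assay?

Probably not. This looks like receptor reserve: overexpressing cells need only a fraction of their M3 receptors for a full calcium response, and 100 µM carbachol is saturating, so 50% knockdown goes unseen.

1. Run full carbachol curves on cells given your hit, the three partial oligos and a scrambled control. Halving the receptors should raise the EC50 roughly twofold with little change in maximum.

2. If that separates them clearly, rescreen near the control EC50.

3. If the window is too narrow, rank all 80 by radioligand binding at one near-saturating concentration, or by qPCR with binding confirmation. I'd go straight to binding if throughput allows.

With three of four failures active, you probably have many more working oligos, so use scrambled or mismatched ones as your negative controls.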